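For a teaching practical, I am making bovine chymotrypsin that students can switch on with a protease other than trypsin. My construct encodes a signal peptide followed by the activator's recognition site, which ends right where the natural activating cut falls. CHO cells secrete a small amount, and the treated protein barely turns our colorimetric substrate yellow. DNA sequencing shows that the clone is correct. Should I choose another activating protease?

First try borrowing the acidic propeptide from trypsinogen. Place it after your signal peptide and before the recognition site, leaving the activating junction untouched so that cleavage discards the addition.

Retargeted zymogens lacking this segment can express badly and show little or no activity even with a good site. Its benefit can extend beyond trypsin, though chymotrypsin is an extrapolation. Prepare both forms together and compare protein recovered and activity per milligram before blaming the protease. The segment carries an enterokinase site, so keep that enzyme out of the practical.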